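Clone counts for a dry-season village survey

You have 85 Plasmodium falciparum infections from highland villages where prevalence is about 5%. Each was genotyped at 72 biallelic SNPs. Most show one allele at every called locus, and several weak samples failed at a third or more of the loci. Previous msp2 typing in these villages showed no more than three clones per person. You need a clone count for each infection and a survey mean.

A quick run of THE REAL McCOIL's categorical method with maxCOI at 15 or 20 may report some single-clone infections as heavily mixed, inflating the mean. Homozygous calls do not reliably prevent this, and credible intervals can miss the truth.

To diagnose it, tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls. Suspect any high estimate with few heterozygous calls, especially if failures or minor alleles are common. For m unrelated clones, expected heterozygosity is the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. At p = 0.3, ten clones should make about 97% of calls heterozygous.

The main fix is to set maxCOI to 3, following the msp2 evidence, with the starting value M0 no higher. Then vary both and compare every sample, including those first called single-clone. Jumps in homozygous samples are artifacts. Raise the cap if samples reaching it are heterozygous enough to support more clones.

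This advice rests on simulations and the cause is unsettled, so report your reruns.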